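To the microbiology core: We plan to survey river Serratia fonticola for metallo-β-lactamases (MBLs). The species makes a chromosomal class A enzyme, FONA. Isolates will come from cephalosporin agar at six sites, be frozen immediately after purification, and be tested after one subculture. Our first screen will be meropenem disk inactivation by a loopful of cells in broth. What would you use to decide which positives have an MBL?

Reply: Plasmid loss during passage is a common concern, but your early freezing keeps that risk small.

What shapes our choice is how much live biomass the screen contains. An activity too faint to protect a sparse culture can still use up a drug in a concentrated one. If you then add an inhibitor that also stresses the organism, you can't tell which effect preserved the drug.

Your isolates might consume meropenem through FONA and then be suppressed by meropenem plus EDTA, the customary MBL inhibitor. You would map MBLs where none exist. We only suspect this in Serratia, but Citrobacter sedlakii carrying just its own class A enzyme can give that misleading pattern, possibly by this route.

We suggest carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR on every positive. We would also rerun the inactivation test with imipenem and imipenem-relebactam disks, alongside known serine and MBL strains. Protection of the drug by relebactam would point to a serine enzyme. Please send the susceptible, PCR-negative isolates too, because some real MBL producers have that profile. We would exclude none until inhibitor testing is finished, and would sequence the unresolved ones for genes outside the panel.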